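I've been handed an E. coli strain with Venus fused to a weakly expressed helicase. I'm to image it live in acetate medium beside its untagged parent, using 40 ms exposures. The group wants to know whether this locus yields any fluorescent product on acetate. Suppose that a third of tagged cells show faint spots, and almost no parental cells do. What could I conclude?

My control lacks the whole construct, which can make generic effects look specific. Flies overexpressing an enzyme can shift their day and night activity, but so can flies overexpressing unrelated proteins.

Here, Venus could give stationary, fork-like spots without any binding. Labs report that inconsistently, and a binding claim would need it checked. But it misleads only if I attribute the spots to the helicase, and I'm asked whether fluorescent product exists. Even spots from free Venus require Venus to be made.

The parent covers the relevant alternatives, autofluorescence and noise. I'll use identical settings and, given that result, report that the locus yields fluorescent product on acetate.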